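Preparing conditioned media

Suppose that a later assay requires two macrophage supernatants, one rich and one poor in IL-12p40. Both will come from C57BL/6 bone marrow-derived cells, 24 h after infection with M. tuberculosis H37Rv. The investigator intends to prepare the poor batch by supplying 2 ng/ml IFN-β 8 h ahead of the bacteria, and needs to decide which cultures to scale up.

For the poor batch, supply IFN-β at infection, which reduces IL-12p40 by roughly two-thirds. Supplying it 8 or 12 h earlier increases IL-12p40 and, less strongly, TNF-α, so the proposed batches would be ranked backwards. Checking IL-10 would miss the error, since both schedules increase it.

Before committing cells, run small cultures with leads of 12, 8 and 0 h, each with an identically handled, infected vehicle control. Infect together and assay all three cytokines 24 h later. Once the ranking is confirmed, scale up simultaneous addition for the poor batch.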